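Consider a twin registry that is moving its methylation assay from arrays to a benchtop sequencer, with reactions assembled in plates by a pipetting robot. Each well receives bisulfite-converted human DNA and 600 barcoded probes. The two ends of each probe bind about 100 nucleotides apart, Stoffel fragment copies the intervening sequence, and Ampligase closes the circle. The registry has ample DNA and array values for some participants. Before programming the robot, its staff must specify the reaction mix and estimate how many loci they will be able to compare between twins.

Every library of this kind is a mixture of correct circles, empty circles and chimeras, and all three add to its measured concentration. Faster synthesis therefore need not give better capture. Choosing dNTPs from the polymerase's Km can backfire, because even 500 nM may leave almost no inserts. Start at 5–50 nM, with a long fill near 50 °C.

So little nucleotide is enough. Maximum demand equals genome copies × targets × gap length. Here, 30,000 × 600 × 100 is about 3 fmol, whereas 25 µL at 5 nM supplies 125 fmol.

1. Design arms of about 28 nucleotides with low GC content and few CpGs, and replace CpG-dense targets where possible.
2. Combine 100 ng of DNA with 25 pM of each probe. Denature, then hybridize for one hour at 54 °C and one at 50 °C.
3. Dispense preheated mix to give 25 µL containing 50 nM dNTPs, 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine.
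4. Hold at 50 °C for 16 hours. Shorter or hotter fills tend to lose inserts.
5. Before production, sequence the full panel at 5, 50 and 500 nM, each at 50 and 53 °C, since the optimum can move with temperature.
6. Classify reads as insert-containing, empty (under five bases between arms) or unrelated, and flag arms from different probes. Among conditions rich in inserts, adopt the one covering the most targets.
7. Collapse reads by molecular identifier and compare methylation with the array values.

The registry should budget for only about half of an unbalanced panel reaching 20 reads. If every locus is essential, multiplex amplicon sequencing may suit it better. The evidence for this recipe is limited and laboratories report mixed results, so step 5 is a necessary local check. Repeat it for other enzymes, other gap lengths or unconverted DNA.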